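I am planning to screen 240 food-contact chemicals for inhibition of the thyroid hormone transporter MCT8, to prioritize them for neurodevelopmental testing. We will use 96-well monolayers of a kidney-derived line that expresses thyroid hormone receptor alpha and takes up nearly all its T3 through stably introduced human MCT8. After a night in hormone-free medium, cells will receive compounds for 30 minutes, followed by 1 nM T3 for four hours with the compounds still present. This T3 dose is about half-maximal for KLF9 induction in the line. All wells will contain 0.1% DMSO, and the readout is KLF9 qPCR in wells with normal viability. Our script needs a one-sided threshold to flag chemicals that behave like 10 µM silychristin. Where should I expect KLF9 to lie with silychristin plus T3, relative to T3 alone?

What has to happen for KLF9 to rise? T3 must cross the membrane, reach receptor alpha and drive transcription. Silychristin inhibits MCT8 at submicromolar concentrations, so 10 µM should sharply restrict the first step.

Could it instead raise KLF9 by trapping hormone, given that MCT8 also exports T3? That would need a preloaded pool or another way in. The hormone-free night should leave little stored hormone, the inhibitor arrives first, and nearly all uptake depends on MCT8, so I can set trapping aside.

Could residual entry catch up over four hours? Some T3 will get through, so I would not assume a complete return to baseline. But a half-maximal dose leaves the response sensitive to reduced supply, and delayed entry also leaves less time for transcript to accumulate.

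Could KLF9 fall well below the hormone-free level? Unliganded receptor can repress it, but that repression is already present without T3. Blocking entry should merely preserve that state.

Would every chemical that lowers KLF9 be an MCT8 inhibitor? No. Normal viability excludes overt toxicity, but receptor antagonists or transcriptional inhibitors could look the same. That affects how I interpret hits without changing which tail I flag.

Where, then, do I expect silychristin plus T3 to lie? I expect it well below T3 alone, toward the no-T3 baseline. I am highly confident of the direction and less sure of the depth. I would flag decreases, starting with wells that fall at least halfway from the T3-alone mean to the silychristin-plus-T3 mean on the same plate, which means higher values if the script uses ΔCt. My one precaution would be to confirm hits by direct T3 uptake before calling them MCT8 inhibitors.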